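Why should easily distracted people seem especially good at learning to ignore things? In visual search, learning is scored as the time saved when a distractor appears in its usual place. Those who lose most time to distraction have most to save, so their scores run high. Any index that grows with a background characteristic will flatter those who have plenty of it, and they will be credited with an ability that they may lack.

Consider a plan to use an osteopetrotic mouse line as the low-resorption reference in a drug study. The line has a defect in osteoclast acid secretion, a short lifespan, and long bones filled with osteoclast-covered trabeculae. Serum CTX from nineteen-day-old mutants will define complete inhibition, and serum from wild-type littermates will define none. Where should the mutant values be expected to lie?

The plan treats CTX as a measure of cellular ability, although it also depends on how much bone and how many cells are present. Like the distractible observer, the mutant has more opportunity to score. That reasoning predicts a value higher than its cells deserve, but can't say by how much. In fact, such mice can reach roughly two and a half times the wild-type level, probably owing to their enlarged osteoclast population, and perhaps also to raised parathyroid hormone. The intended floor could lie above the ceiling, making every inhibition figure meaningless.

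A psychologist can measure distraction separately and adjust for it. The corresponding move here, division by TRAcP 5b, is unproven, because a defect that stops resorption may also curb TRAP secretion. Build the reference in culture instead. Grow splenocytes from about six mutants and six littermates on bone slices, with 25 ng/ml M-CSF and 50 ng/ml RANKL. Confirm that the mutants form osteoclasts that resorb little, and then compare drug-treated wild-type cultures with them by resorbed area per osteoclast.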